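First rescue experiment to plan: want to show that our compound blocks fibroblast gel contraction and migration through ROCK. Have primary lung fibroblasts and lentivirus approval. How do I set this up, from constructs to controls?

If the compound binds ROCK directly, the best rescue is a ROCK mutant that resists it, but there is no standard one, so you would have to design and validate it. I'd start with constitutively active ROCK, which should rescue if the compound acts upstream. It usually remains sensitive to ATP-site inhibitors, so run a ROCK1 and ROCK2 kinase assay before cloning. If that shows direct inhibition, screen binding-pocket mutants in 293T cells for retained activity and resistance instead.

Use a doxycycline-inducible lentiviral vector, since sustained ROCK activity makes cells round up and detach. Make tagged ROCK2 lacking its autoinhibitory C-terminus, a matching kinase-dead version and an empty vector. For a resistant mutant, the comparator is wild type at matched expression. Full-length ROCK is about 4 kb, so expect lower titres.

Transduce at passage 2 to 4, at an MOI of about 3 to 5 with 4 to 8 µg/mL polybrene. Select using a kill curve, usually 1 to 2 µg/mL puromycin, and finish by about passage 8. Titrate doxycycline from 10 to 500 ng/mL for 24 hours, choosing the lowest dose that restores phospho-MYPT1 (Thr853) with compound present.

For contraction, cast 500 µL gels in 24-well plates with 1 to 2 mg/mL collagen and about 100,000 cells. Release them once set and measure area at 24 and 48 hours. Precoating wells with BSA helps them release cleanly. Pilot migration in transwells first, because ROCK inhibition can increase fibroblast migration and excess ROCK activity can block it.

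Run each construct with vehicle and a compound dose range in three donors, normalising to its own vehicle. Include uninduced cells, a viability readout and 10 µM Y-27632 for comparison. A convincing rescue shifts the dose response for both phospho-MYPT1 and function. If the constructs prove unworkable, combined ROCK1 and ROCK2 knockdown plus a cellular target engagement assay makes a reasonable, though weaker, case.

If ROCK2 rescues only one function while Y-27632 blocks both, the other may need ROCK1. Restored phospho-MYPT1 won't exclude this, since both isoforms phosphorylate it. Before blaming another pathway, knock down each isoform separately, confirm that the other is spared, and run both assays. If the unrescued function follows ROCK1, repeat the rescue with ROCK1.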